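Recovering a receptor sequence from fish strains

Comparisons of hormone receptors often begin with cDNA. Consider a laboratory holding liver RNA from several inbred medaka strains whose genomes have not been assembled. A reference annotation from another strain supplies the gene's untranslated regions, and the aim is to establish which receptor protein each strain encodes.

Most workers would amplify with one flanking primer pair and keep the most frequent clone. Yet that winner may change with the primer. An inbred animal can carry duplicated first exons, and differences between their 5′ UTRs can make one transcript amplify far more readily.

Give every strain two separate reactions from the beginning, with non-overlapping forward primers in the 5′ UTR and the same reverse primer. Compare about twelve clones from each. Resolve conflicting or recurring alternative sequences by sequencing the gene and its upstream DNA, and select a sequence only after locating each transcript's source.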